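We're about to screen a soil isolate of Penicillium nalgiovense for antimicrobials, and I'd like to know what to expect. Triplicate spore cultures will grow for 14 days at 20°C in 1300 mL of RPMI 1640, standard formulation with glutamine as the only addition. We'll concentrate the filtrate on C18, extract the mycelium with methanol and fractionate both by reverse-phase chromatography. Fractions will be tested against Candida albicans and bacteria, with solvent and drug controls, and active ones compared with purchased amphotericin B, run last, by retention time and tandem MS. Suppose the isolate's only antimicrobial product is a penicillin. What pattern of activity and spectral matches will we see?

A penicillin acts on peptidoglycan synthesis, which Candida lacks, so any antifungal activity would need another source. One candidate is the medium, since amphotericin B is sometimes added to cell cultures. A typical 2.5 µg/mL dose would put about 3 mg into 1300 mL, easily enough to give an active fraction and a convincing spectrum. However, it is an optional supplement, and standard RPMI 1640 with only glutamine contains none. Carryover from the purchased standard is also excluded by running it last.

The more relevant question is whether enough penicillin accumulates and survives. RPMI supplies 2 g/L glucose, or 2.6 g per culture, supporting roughly a gram of dry mycelium at most, and the sugar may run out before day 14. Its bicarbonate buffer also drifts alkaline in air, where penicillin hydrolyses over days, and prolonged standing in methanol causes further loss. These losses must be set against the assay's sensitivity. Even a modest titre of 0.1 mg/L gives 130 µg per culture. Recovering only a tenth into 1 mL gives 13 µg/mL, against inhibitory concentrations of roughly 0.02–0.1 µg/mL for susceptible Gram-positive bacteria. That leaves room for a tenfold assay dilution, so with prompt, cool processing, losses should weaken the signal without erasing it.

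The expected result is antibacterial activity in one or a few adjacent fractions, mainly from the filtrate because penicillin is secreted, with little or none from the mycelium. Susceptible Gram-positive bacteria should be inhibited, while E. coli and β-lactamase producers should show little or no response. No fraction should inhibit Candida, although the amphotericin control will. No active fraction should match amphotericin B in retention time or fragmentation. Penicillin G, for example, would give a protonated ion at m/z 335 with fragments at 160 and 176, far from amphotericin's 924, and confirming it would require a penicillin standard.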